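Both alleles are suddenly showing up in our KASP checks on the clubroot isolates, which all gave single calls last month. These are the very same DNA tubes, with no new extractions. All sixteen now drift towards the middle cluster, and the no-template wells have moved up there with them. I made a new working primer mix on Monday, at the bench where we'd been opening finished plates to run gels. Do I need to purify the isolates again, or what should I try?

No, don't repurify. The no-template wells have moved too, which points to the reaction, and the likeliest cause is PCR product from those opened plates getting into Monday's primer mix. Carryover containing both alleles pulls everything towards the middle.

Discard that mix and the water used for it. Make a fresh one somewhere that never sees amplified product, with clean pipettes, filter tips, new water and unopened master mix. Run a small plate with at least four no-template wells and a known DNA for each allele, using last month's cycling programme. If the blanks stay near the origin and the calls separate, rerun all sixteen.

If the blanks still rise, suspect the primer stocks and reorder them, especially if they were opened at that bench. Check the cycle number and primer dilution too, since extra cycles or overly concentrated primers can also lift blanks. If the blanks are clean but the isolates still sit in the middle, the DNA tubes have probably been contaminated, so use untouched aliquots or extract again from stored galls.

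Wipe the bench and racks with freshly diluted 10% household bleach, leave it ten minutes and rinse, since ethanol won't destroy DNA. From now on, open finished plates only in a separate area with its own pipettes, and freeze the primer mix in single-use aliquots.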